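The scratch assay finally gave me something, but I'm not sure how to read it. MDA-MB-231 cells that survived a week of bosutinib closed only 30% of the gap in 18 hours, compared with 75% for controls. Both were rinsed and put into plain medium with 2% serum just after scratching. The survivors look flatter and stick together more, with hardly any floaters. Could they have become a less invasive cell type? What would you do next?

Possibly, but lingering bosutinib is my first bet. Src inhibition itself slows migration and tightens cell contacts, and your washout only began at scratching. Some kinase inhibitors keep acting a day after rinsing, though bosutinib may clear sooner. I would do the following:

- Repeat after 1, 3 and 7 days without drug, at matched confluence. Include naive cells treated for just two hours before rinsing; if they also stall, acute inhibition could explain it.
- Blot for phospho-Src Y419 and total Src at scratching and 18 hours, alongside untreated cells and survivors kept on drug. Slow closure after Src recovers suggests a lasting change.
- Check EdU incorporation, since flat survivors may be arrested or senescent, and 2% serum won't fully stop controls dividing.

If the difference survives a week's washout with Src active again, check E-cadherin and vimentin, and run Matrigel transwells alongside uncoated inserts, because a scratch doesn't measure invasion.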